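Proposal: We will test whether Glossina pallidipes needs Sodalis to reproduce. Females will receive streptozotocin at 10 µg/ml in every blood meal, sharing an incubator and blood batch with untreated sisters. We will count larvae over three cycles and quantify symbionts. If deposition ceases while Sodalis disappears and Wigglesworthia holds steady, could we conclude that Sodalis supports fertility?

Review: Poor blood is the usual suspect when tsetse stop breeding, but the shared batch covers that. My concern is that the argument considers only the drug's bacterial targets. A compound swallowed by an animal can also act on its tissues, and no bacterial count reveals that. Here, any injury to the ovaries would be credited to Sodalis, making a dispensable symbiont look essential.

In G. morsitans morsitans, streptozotocin at 2.5–20 µg/ml atrophies the ovaries and ends deposition after the first cycle despite normal Wigglesworthia, probably through direct toxicity. Yet 0.5 µg/ml preserves fecundity and gives Sodalis-free offspring. I suspect similar damage in your species, so the conclusion would not follow.

Please pilot a narrow range around 0.5 µg/ml, fed continuously from emergence. Choose the lowest dose that clears the offspring while mothers match controls through at least two cycles. Then test fertility in cleared descendants bred without antibiotic.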